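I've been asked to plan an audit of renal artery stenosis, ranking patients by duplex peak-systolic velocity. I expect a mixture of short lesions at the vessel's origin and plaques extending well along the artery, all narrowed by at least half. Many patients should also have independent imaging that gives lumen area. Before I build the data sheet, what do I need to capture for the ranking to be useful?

These lesions will vary widely in length. In de novo carotid stenoses of at least 50%, longer ones can read slightly faster, though the cause is unsettled and results differ between labs. For renal arteries, that is only a risk that velocity overstates long lesions. I'll check by regressing log velocity on log independently measured area and log length. I'd consider correcting only with a clearly positive length coefficient and better grading in held-out patients. For now, I'll add a total length column and keep our validated renal criteria.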